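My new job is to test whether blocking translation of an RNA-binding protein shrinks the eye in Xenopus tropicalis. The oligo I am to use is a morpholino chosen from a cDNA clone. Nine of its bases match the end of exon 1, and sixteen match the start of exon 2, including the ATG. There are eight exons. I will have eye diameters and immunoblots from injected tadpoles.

Before splicing, those sixteen bases sit together right beside an intron. Junction morpholinos can cause intron retention with only about a dozen consecutive bases paired. That comes from limited evidence in X. laevis, and it isn't established whether junction targets covering an ATG do the same. I need to test mine, since an immunoblot could look identical either way.

I'll align the oligo to the genome and design RT-PCR across the first intron, with a primer inside it if it's long. Primers in exons 1 and 3 will also reveal any skipping. The RNA must come from the dose I use for measuring eyes.

False retention is my main practical worry. DNase and a tube without reverse transcriptase address genomic DNA, but normal pre-mRNA remains, so only enrichment over control-injected siblings counts. I'll sequence anything enriched and measure correctly spliced RNA against a reference, as decay could make the abnormal band misleadingly faint. I also want a non-overlapping morpholino and a look at splicing in close paralogues.

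If only normal RNA drops, I'll leave the mechanism open. If abnormal RNA rises, I'll call this a splice blocker that might also stop translation.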